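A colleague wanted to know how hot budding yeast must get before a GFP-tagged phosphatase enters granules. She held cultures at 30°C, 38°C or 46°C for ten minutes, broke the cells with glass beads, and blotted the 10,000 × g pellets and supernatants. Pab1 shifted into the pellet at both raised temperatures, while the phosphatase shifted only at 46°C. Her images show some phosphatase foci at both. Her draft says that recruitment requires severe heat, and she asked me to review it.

Most people would first check Pab1, see that it pelleted at 38°C, and accept the negative result. But Pab1 shows only that its own associations survived lysis. Another protein can leave mild-heat foci in the extract, making a difference in stability look like a difference in recruitment. Her 38°C foci make that plausible.

She should repeat the experiment, dividing every culture, including the 30°C control, as soon as heating ends. One half is harvested directly. The other receives 1% formaldehyde, sits in ice water for 1 hour, and is quenched with 0.1 M glycine before washing and lysis. After fractionating both, she should reverse the crosslinks in sample buffer for 20 minutes at 95°C.

Each pellet-to-supernatant ratio is then compared with the identically processed 30°C control. Pyk1 should remain soluble; otherwise, she should fix less and look for unbroken cells. Enrichment at 38°C only after fixation would suggest a labile association. These conditions have had little testing and may need adjusting, but her present blots cannot establish that recruitment requires severe heat.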